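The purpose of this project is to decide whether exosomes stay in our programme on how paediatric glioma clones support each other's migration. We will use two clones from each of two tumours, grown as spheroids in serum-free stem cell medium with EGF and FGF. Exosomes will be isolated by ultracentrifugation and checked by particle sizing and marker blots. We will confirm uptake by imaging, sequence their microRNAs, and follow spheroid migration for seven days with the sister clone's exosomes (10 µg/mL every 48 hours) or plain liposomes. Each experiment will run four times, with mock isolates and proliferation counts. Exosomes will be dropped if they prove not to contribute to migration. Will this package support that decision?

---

Ultracentrifugation collects protein aggregates and medium components along with exosomes, but serum-free culture and mock isolates cover much of that concern. Liposomes supply lipid that might alter motility, though the mock arm gives a second baseline. Growth could masquerade as migration over seven days, and the proliferation counts should reveal that.

EGF and FGF maintain the stem cell state, but they also stimulate movement through ERK and PI3K. If exosomes act through the same pathways, the medium could leave little room for an increase. That is plausible, although I cannot tell how close these clones are to their maximum speed.

The spheroids themselves worry me more, because they are producers as well as recipients. Every control spheroid releases exosomes into the narrow spaces between its cells, where local concentrations may be high. The experiment therefore compares an existing supply with that supply plus 10 µg/mL from the sister clone. It could detect a distinctive sister cargo that survives isolation. But if shared cargo already saturates the response, or support needs continuous delivery at close range, adding more could do nothing even though removing exosomes would slow migration. A flat result would fit both an irrelevant signal and an essential one.

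Nothing else in the package separates those readings. Uptake shows entry, microRNA sequencing shows cargo, and four repeats only make the same comparison more precise. No arm takes exosomes away.

I am confident that the package cannot justify dropping exosomes after a negative result, although a positive one would support keeping them. I would add one experiment that reduces secretion, using RAB27A knockdown in labelled clones grown alone and together, with the fall in particle release confirmed. Since RAB27A also affects other secretion, include rescue with purified exosomes. Run this at the lowest EGF and FGF concentrations that keep the cells healthy, and drop exosomes only if migration and the benefit of co-culture both survive substantial depletion.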